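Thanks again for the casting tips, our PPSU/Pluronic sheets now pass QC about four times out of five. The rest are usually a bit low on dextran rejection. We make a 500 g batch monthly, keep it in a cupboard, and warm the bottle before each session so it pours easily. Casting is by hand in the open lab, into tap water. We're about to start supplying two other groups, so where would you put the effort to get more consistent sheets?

I'd start with the warming step. PPSU/Pluronic dopes can separate when heated, sometimes with only faint haze, and repeated opening lets in moisture that makes this easier.

- Split each batch into sealed, single-session bottles. Cast a clear, unwarmed one alongside a warmed one, and if warming hurts, pour at room temperature. Rich dopes (around 20% PPSU with 10% or more F127 in NMP) can separate even then. If yours is hazy, try remixing it by chilling overnight at about −16 °C, then let it reach room temperature sealed and cast promptly, before it slowly separates again.
- Control the air exposure next, with a fixed knife gap, steady speed and timed delay before immersion. Cast in a dry enclosure if failures track humidity.
- Use fresh deionized water held within 1 °C of a set temperature, since tap water varies seasonally.

Log dope age, temperature and humidity against rejection. If failures rise late in the month, make batches fortnightly. Until the pass rate improves, test a coupon from every sheet you send out.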